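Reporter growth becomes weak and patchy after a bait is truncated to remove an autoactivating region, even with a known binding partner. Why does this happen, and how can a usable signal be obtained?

Most often the cut has destabilised the bait or removed part of the binding surface, since activating and binding regions frequently overlap. The original signal was also boosted by autoactivation, so selection chosen for that bait may now be too harsh. Growth can turn patchy near the threshold because only cells with favourable plasmid copy numbers get through.

Run a blot and a selection series together. Spot tenfold dilutions of several fresh transformants separately, starting at OD600 0.5, on -Leu/-Trp/-His with 0, 0.5, 1, 2.5 and 5 mM 3-AT. Include bait with empty prey and a -Leu/-Trp plate, and score after three to seven days at 30°C.

1. If the bait is faint or degraded, the cut probably disrupted a fold. Use a structure prediction to place the boundary in a linker, leaving five to ten residues beyond the domain. Making three or four versions at once saves a round of cloning.
2. If it is intact and gentler selection restores growth, use the lowest 3-AT concentration that keeps the negative clean. Leave out adenine selection at first, as it is more stringent.
3. If it is intact but weak even without 3-AT, binding contacts are probably missing or obstructed. Restore the deleted region in steps of 10 to 20 residues, add a flexible linker, or move the DNA-binding domain to the other end. Recheck each version for autoactivation.
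4. If only some transformants respond, patch 50 to 100 individually on reporter and -Leu/-Trp plates, with as many of each empty-vector control, and score the fraction positive. A real pair may respond in only a minority of colonies, which small samples can miss and pooling obscures. A clear excess over the controls that recurs in a second transformation is usable for a defined pair, though it needs confirming by another method, such as a pull-down.
5. If growth is also patchy on -Leu/-Trp, suspect toxicity and use a lower-expression vector.

When binding and activation cannot be separated, use the full-length protein as prey, where its activating region does no harm. For testing a defined pair, this is often the quickest fix. For a library screen, the full-length bait may still work if 3-AT suppresses its background, though weak partners will be lost. Otherwise, use a method that does not depend on the bait being transcriptionally silent, such as co-immunoprecipitation or split luciferase.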